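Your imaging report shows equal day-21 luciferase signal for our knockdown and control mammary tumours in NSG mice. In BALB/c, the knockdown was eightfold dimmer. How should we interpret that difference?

The knockdown may make tumours more vulnerable to immune control, since NSG mice lack functional T, B and NK cells, though strain background also differs. But equal signal at one dose and time doesn't exclude an intrinsic defect, as a permissive host may let a weaker line catch up.

First confirm the difference with calipers or tumour weights, since necrosis or reporter loss can dim the signal, and check that the NSG images weren't saturated. Luciferase and GFP can themselves provoke rejection in BALB/c, so both lines need matched vectors and reporter expression.

Look at earlier images too: equal take followed by divergence around days 7 to 14 suggests adaptive immunity. To check for catch-up, compare both lines in NSG at the usual dose and at least tenfold lower. A gap there means part of the defect is independent of adaptive immunity. I'd then deplete CD8 cells in BALB/c, with isotype controls, and test NK or CD4 cells if growth isn't restored. A second hairpin or rescue would tie the effect to your gene.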